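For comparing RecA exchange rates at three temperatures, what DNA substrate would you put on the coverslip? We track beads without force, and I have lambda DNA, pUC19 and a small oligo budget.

I'd use a roughly 400 nucleotide pUC19 target with single-stranded tails, since short blunt duplexes can barely react in this assay at pH 7.5. Anneal a 5′ digoxigenin strand to a nested 5′ biotin strand, leaving 35 to 40 nucleotides bare at each end, and gel-purify. Anchor it on anti-digoxigenin and attach roughly 200 nm streptavidin beads. Complete exchange releases the bead, so you can compare release half-times.

- Make both strands and the incoming ssDNA (fully complementary to the anchored strand) by separate PCRs, phosphorylating the unwanted strand's primer, followed by lambda exonuclease digestion. That takes six primers.
- Prepare nonhomologous control ssDNA from lambda, which is too long to be a convenient tether itself.
- Use one DNA batch throughout, adjust the buffer pH at each temperature, and measure background loss without RecA at each, since anchors fail faster when warm.

Release times include the homology search, so keep the filament concentration fixed. Tails may start exchange by annealing, so these rates needn't reflect initiation within intact duplex.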